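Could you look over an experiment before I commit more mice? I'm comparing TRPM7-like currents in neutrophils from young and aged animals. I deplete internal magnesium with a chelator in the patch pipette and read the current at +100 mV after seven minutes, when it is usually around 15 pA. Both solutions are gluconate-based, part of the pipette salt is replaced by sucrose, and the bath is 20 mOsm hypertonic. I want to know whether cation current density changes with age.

Add 100 µM NPPB to your bath for the whole recording. Seven minutes of dialysis also brings up LRRC8A-dependent anion current, despite your osmotic gradient, and gluconate carries enough of it to matter beside 15 pA. Like your target, it develops slowly and rectifies outward, so an age difference could belong to either.

Next, replace the sucrose with salt, since low ionic strength can multiply the contaminant. Bring I = ½Σcz², summed over each ion's concentration and charge, to about 150 mM.

Before adopting NPPB, check its effect on your channel, trying 10–20 µM DCPIB if necessary. Perforated patch is ideal for that check if you can evoke the current there, but it cannot deliver your chelator. If proton current intrudes, use 100 µM free Zn²⁺, compensating zinc and calcium for gluconate binding and checking your target again.

Then run pilots to seven minutes and substitute chloride for bath gluconate, with equal free divalents and junction corrections. A larger outward current means the block needs improving. Do this before comparing ages, as the case for NPPB in gluconate is still qualitative.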